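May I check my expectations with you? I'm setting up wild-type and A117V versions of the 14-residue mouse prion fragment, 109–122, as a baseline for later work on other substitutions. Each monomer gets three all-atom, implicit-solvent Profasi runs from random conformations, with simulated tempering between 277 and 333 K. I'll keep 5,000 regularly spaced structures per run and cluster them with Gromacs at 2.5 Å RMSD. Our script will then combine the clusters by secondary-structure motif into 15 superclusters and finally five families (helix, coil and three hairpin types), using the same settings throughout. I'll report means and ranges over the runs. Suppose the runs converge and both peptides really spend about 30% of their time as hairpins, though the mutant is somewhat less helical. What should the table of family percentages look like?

I first wonder whether the sampling can resolve the differences. With 5,000 independent structures, a 30% population would have a standard error of about 0.6 percentage points. Neighbouring frames are correlated, though, so if each run holds roughly 200 to 500 independent samples, I get two to three points. That is ample for total hairpin content, but could blur a small helix difference or the order of rare hairpin types.

Next I consider the temperatures. Regularly spaced frames pool the whole 277–333 K ladder unless filtered, so the table describes that mixture. Converged tempering weights should give both peptides similar time at each temperature. Even a five-point shift in occupancy between temperatures differing by 30 points in helicity would move the result by only 1.5 points.

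Could the clustering distort the totals? For 14 residues, 2.5 Å should separate helices from hairpins well, although it may merge similar hairpin registers and will scatter coil into many small clusters. Merging by motif largely undoes that scattering, provided every cluster is counted by its number of frames. I would expect boundary errors of a few points.

So I expect the three hairpin families to sum to about 30% for each peptide, though their individual shares may differ. Helix and coil will share the remaining 70%, with the mutant's lost helix appearing as extra coil. Purely as an illustration, helix, coil and total hairpin might be 35, 35 and 30% for wild type and 28, 42 and 30% for A117V, with ranges of a few points across runs.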